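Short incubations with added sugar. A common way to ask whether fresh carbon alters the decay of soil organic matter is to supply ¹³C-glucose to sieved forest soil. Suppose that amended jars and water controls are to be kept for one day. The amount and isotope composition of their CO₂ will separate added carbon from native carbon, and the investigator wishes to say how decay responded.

Pair the gas measurements with ¹⁵N pool dilution. Add equal ¹⁵N-ammonium to all jars, extract replicates at 0, 4 and 24 hours, and derive gross mineralisation from the changing amount and enrichment of ammonium.

In spruce organic horizons, a large glucose pulse reduces native respiration while nitrogen mineralisation rises severalfold. Gas data alone may therefore misread even the direction of decay, and other soils need the same check. Where the fluxes conflict, a reasonable starting point is to report each against its control. Do not conclude from the lower respiration that decay slowed.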